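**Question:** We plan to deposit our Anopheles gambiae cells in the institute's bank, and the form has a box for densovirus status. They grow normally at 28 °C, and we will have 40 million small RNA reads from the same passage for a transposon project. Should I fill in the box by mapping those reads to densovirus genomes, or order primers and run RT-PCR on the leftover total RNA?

**Best answer:** Think about what must happen before a viral read can reach that library. The virus has to be there, and the cell also has to turn its RNA into short pieces. Whenever detection rests on a further event like this, real positives can come out blank.

Chemists meet the problem when they use NMR to map where a sugar touches a protein. A contact registers only if its spectral line stays sharp enough to see, so an important one can vanish, probably because exchange between bound and free states smears the line.

Your further event is processing by the silencing pathways. If it doesn't happen, you will bank infected cells under a clean label, and normal growth won't warn you.

One densovirus-infected stock can yield abundant viral piRNAs while another of the same line yields essentially no viral small RNAs. How often this happens is unknown, but an empty search supports only "undetermined". Run the RT-PCR on random-primed cDNA, with two viral amplicons and a host control. Let a confirmed positive override the library, and write "virus not detected" only after a controlled negative.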